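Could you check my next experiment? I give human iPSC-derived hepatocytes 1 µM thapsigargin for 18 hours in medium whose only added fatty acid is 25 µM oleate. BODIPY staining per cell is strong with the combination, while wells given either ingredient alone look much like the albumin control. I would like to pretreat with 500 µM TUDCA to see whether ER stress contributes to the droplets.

Go ahead with that comparison. Chaperone rescue can disappear when a heavy palmitate load drives plenty of lipid storage by itself. Your medium has no added palmitate, and the oleate wells show that nearly all the increase requires thapsigargin, so you have no need to titrate the fat. Run your existing conditions in triplicate with TUDCA or vehicle, compare lipid per cell, and repeat independently. Check nuclear counts, and measure CHOP and spliced XBP1 at about 4 hours. If both lipid and markers fall, that supports a contribution from ER stress.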